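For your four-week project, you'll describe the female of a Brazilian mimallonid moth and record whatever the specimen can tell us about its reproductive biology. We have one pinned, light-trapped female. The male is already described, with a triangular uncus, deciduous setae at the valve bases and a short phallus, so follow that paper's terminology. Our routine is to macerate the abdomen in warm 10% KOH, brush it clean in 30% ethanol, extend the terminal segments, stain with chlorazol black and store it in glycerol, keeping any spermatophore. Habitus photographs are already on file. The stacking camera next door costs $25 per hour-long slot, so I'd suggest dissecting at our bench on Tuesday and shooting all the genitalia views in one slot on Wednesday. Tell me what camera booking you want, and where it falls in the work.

One Wednesday slot would be enough if everything worth recording survived preparation, so I need to think about what each step takes away from our only female. The habitus is already photographed, though probably not closely enough to show the ostium. KOH digests soft tissue and can reduce a spermatophore, but the routine already keeps whatever remains. Chlorazol black and a night in glycerol shouldn't cost me any cuticular characters.

The brushing gives me more pause. It removes loose scales and hairs regardless of whose they are, and the male has deciduous setae at his valve bases. Setae that detach readily, on structures that grip the female, could be left on her during mating, perhaps around the ostium or in the folds beside it. They would be evidence of mating, and possibly of a plug, yet would look just like the debris I'm meant to clean off. Maceration could loosen them, and extending the segments could open the folds that hold them. By Wednesday their position would be unrecoverable.

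I don't know that she carries any, or even that she mated. A light trap also coats moths in other insects' scales. But that makes position more valuable, since an orderly tuft matching the male's setae means much more than stray hairs in a dish. I could look under our bench microscope first and book only if I saw something, but setae inside retracted folds might not show until the abdomen is softened, when I'd need the camera at hand. Another $25 is little against that risk.

I'd like two slots, $50 in total, and I'm confident that is worthwhile even if I find nothing. Tuesday's should span the maceration, so I can photograph the terminalia dry, then again after KOH and during gentle extension, before any brushing. Any lodged setae will go into their own microvial for comparison with the male description. Wednesday's slot stays for the cleaned, stained genitalia.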